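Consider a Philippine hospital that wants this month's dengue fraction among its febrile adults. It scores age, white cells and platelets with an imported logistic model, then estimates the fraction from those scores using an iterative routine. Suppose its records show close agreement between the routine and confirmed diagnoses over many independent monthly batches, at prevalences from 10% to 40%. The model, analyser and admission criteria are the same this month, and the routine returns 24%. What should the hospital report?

A transferred model's scores do not, by themselves, establish local prevalence. Expectation-maximisation, the usual iterative routine, typically overstates dengue prevalence by around a fifth after a move between Southeast Asian populations, so a new site needs confirmed diagnoses.

This hospital already has that evidence. Its estimates have repeatedly tracked confirmed prevalence in independent batches with the same model and patient intake, and this month's value lies within the range covered. No further testing or downward correction is called for. It should report 24% as the month's estimated dengue prevalence.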